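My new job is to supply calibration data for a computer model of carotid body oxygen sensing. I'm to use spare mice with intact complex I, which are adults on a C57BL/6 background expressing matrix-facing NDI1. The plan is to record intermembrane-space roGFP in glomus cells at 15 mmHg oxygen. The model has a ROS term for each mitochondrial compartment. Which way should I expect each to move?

These cells contain an extra route for electrons, opening onto a space I won't be watching. An alternative route needn't sit idle just because the original is working. It can create a signal of its own while the customary readout keeps its shape.

I'd see intermembrane ROS go up, take the cells for normal, and enter the standard decrease for the matrix. That would misdescribe them. As far as the limited evidence goes, both compartments become more oxidized in hypoxia when NDI1 is present, even with complex I. Probably NDI1 stalls and leaks inward, and some peroxide may drift out.

So I expect two rises, and I need a matrix probe to see the one that marks these cells as different. I'll check that the line has no GFP reporter, then record matrix roGFP beside littermates lacking NDI1. I'll calculate hypoxic minus baseline F400/F484, wait for recovery, and test with 0.1 mM hydrogen peroxide. Only the littermates will calibrate the native model, and the NDI1 cells will get a separate fit.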